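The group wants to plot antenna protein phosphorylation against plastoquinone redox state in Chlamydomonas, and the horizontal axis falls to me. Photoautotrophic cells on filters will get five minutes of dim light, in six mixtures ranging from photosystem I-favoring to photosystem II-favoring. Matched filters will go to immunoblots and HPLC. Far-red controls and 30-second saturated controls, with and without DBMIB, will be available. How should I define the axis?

An axis running between those controls would assume that what can react in seconds is all that can react in minutes. Wherever a small working supply sits beside a larger depot, that is doubtful. Converted molecules can move out and fresh ones move in, so the converted total grows past the size of the working supply.

The kinase responds to plastoquinol in the thylakoid, but HPLC sees the whole cell's, depot included. If phosphorylation leveled off while my numbers kept rising, I might announce that the kinase saturates, when the extra plastoquinol could simply be somewhere it can't sense. Even midrange points could be shifted to the right.

Dim light won't protect me. In Chlamydomonas, five minutes favoring photosystem II at only 30 µmol photons m⁻² s⁻¹ can reduce about two-thirds of the total. The saturated control reaches about half, and agreement with DBMIB doesn't make it a limit. Exchange with storage is the probable explanation, though it is inferred.

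I'll label the axis "reduced fraction of total plastoquinone", measured by comparing each extract's plastoquinol with that in a portion given 5 mM NaBH₄. The two references will be vertical lines, with room for points beyond them, and the legend will state spectrum, intensity and duration. Photoactive pool reduction can go on a secondary axis, marked as an index and extending past 100%.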